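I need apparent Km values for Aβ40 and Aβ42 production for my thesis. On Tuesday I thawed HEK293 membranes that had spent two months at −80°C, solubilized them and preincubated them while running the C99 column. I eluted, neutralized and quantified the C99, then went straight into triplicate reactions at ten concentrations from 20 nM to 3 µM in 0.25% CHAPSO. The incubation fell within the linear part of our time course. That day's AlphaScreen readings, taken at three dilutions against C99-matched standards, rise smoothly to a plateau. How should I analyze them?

An ordinary Michaelis–Menten analysis is appropriate. Low-substrate bead signals become suspect when C99 has been frozen, particularly for over a week, probably because aggregates bridge the beads. Your C99 went directly from purification into the reactions. Only the membranes were stored, so that concern gives you no reason to repeat the experiment.

1. Convert counts to Aβ concentrations using the standards with the corresponding C99 content. The match matters because C99 competes for the N-terminal antibody.

2. Keep readings within your linear range, typically about 0.25–20 nM Aβ, and multiply each by its dilution factor. As you combine them, confirm that the corrected values agree within replicate error. Average them into one value per reaction, since dilutions of one tube are not independent replicates.

3. Subtract any background Aβ and calculate rates. Use your time course to allow for the initial lag, usually around 10 minutes for Aβ40 and 30 minutes for Aβ42. Divide the product formed by the time spent in linear production, and normalize to membrane protein.

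4. Fit each product separately to v = Vmax[S]/(Km + [S]) by nonlinear regression. Use the C99 concentration in the reaction before dilution for detection. Include the low concentrations, because they help determine Km.

5. Plot the residuals against substrate concentration and look for systematic departures. If the replicate spread grows with the rate, weight the fit accordingly. Confirm that your concentrations extend well below and above the fitted Km.

6. Report Vmax and apparent Km with confidence intervals for each product. The two Km values need not match, because the Aβ40 share of total cleavage falls as substrate rises.

In your methods, give the detergent concentration and incubation time, and state that the triplicates came from one C99 preparation used immediately.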